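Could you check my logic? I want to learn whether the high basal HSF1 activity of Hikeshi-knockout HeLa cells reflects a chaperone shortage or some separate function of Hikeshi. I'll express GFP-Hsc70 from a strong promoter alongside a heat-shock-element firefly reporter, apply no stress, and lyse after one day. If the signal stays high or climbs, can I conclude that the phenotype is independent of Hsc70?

Your rescue adds more cargo to cells that lack its transporter. A failed rescue means little unless the added protein gets to where the shortage is. Cell biologists meet this when they use a drug to draw DAAM1 to the plasma membrane: it hardly budges, probably because it is caught on actin, and can be wrongly written off as inactive.

Your shortage would be in the nucleus, around HSF1, and without Hikeshi the extra Hsc70 accumulates mainly outside it. Indeed, in this line you should expect the signal to climb. Firefly luciferase is itself a cytoplasmic Hsc70 client and may survive longer, although that explanation hasn't been tested. You would be rejecting the chaperone hypothesis without having tried it.

Since overexpression doesn't bypass Hikeshi, do the rescue with Hsc70 bearing a classical nuclear localization signal, and separately with Hikeshi itself. Include matched doses of untargeted and export-tagged Hsc70, check their locations, and measure HSPA1A and HSPH1 by qPCR. To examine the enzyme effect, give cells expressing constitutive cytoplasmic luciferase 25 μg/ml cycloheximide for two hours, with and without added chaperone, and compare the fractions of light retained. Greater retention with unchanged transcripts would point to stabilization, whereas a true rescue lowers both reporter light and transcripts.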